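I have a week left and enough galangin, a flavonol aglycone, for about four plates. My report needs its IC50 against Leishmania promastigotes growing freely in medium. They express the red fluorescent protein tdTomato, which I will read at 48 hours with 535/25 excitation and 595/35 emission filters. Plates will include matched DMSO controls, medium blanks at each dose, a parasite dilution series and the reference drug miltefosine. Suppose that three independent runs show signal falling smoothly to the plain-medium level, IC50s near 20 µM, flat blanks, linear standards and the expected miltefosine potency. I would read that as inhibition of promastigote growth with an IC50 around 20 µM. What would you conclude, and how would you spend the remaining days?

What could make red fluorescence fall without there being fewer parasites? Galangin first enters the medium, where it might absorb the light. Flat blanks wouldn't exclude that, because they contain no tdTomato to dim. However, I know flavonols like this absorb mainly in the ultraviolet and violet, well short of an excitation band starting near 522 nm, so optical screening is implausible.

Next it enters the cells. Flavonols can become more fluorescent when bound to proteins or membranes, which cell-free blanks would also miss. But that emission is mostly green and needs shorter excitation wavelengths. It would also add signal and leave a raised floor, whereas these curves descend to plain medium. I can drop that too.

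Could galangin then switch off the reporter in healthy parasites? The tdTomato chromophore is sheltered inside a protein barrel, making complete quenching at these concentrations unlikely. Reduced expression per cell could shift the curve somewhat, but abolishing the signal from a stable protein while the cells keep dividing normally would require a remarkably selective effect, and nothing here suggests one. Galangin's reducing activity can disturb metabolic dyes, but this readout involves no dye conversion.

Finally, the plate reaches the reader. The parasites are free in the medium, so there are no host cells whose death could masquerade as activity. The linear dilution series shows that signal tracks parasite number, matched DMSO accounts for solvent, and miltefosine shows that the assay responds as expected. Three independent runs make a plating accident very unlikely.

I would conclude, with good confidence, that galangin inhibits promastigote growth with a 48-hour IC50 of about 20 µM, measured by tdTomato fluorescence. That wording makes no claim about killing or intracellular amastigotes, so it needs no further experiment.

The remaining days should go to fitting each run separately, reporting the geometric mean IC50 with its spread, preparing a figure with the controls, and writing the report. The fourth plate's worth of galangin can stay in the freezer.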